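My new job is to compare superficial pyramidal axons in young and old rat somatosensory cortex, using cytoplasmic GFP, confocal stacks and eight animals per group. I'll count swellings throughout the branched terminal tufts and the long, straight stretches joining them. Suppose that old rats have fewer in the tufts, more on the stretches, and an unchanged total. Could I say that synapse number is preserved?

Nothing in this plan identifies an object except its outline, and a category defined that way takes in whatever happens to match. With plant geminiviruses, two separate shells lying together can be scored as one properly fused particle, making failed assembly look normal.

My false particles could be axonal bulges around mitochondria. If I were trading real boutons for those, a steady total would conceal synapse loss.

I have grounds for suspicion from cat primary visual cortex. There, only about half of linking swellings make synapses, and the others contain mitochondria but lack vesicles. I'll keep the compartments separate and see what the cat factors, 0.55 for links and 1 for clusters, do to my comparison. I can't assume they hold in rats, so before concluding anything I'll need serial electron microscopy of both compartments at both ages. Each count then gets multiplied by its own fraction showing vesicles and a postsynaptic density.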